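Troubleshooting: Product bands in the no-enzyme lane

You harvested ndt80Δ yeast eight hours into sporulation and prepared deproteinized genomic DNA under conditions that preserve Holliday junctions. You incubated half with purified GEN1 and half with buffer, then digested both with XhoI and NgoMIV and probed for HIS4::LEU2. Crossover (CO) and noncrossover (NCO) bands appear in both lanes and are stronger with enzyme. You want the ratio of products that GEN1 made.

Subtract the buffer lane and calculate the ratio as usual. Express each band as a percentage of its lane's signal, then take (CO with enzyme − CO with buffer) / (NCO with enzyme − NCO with buffer). A value near one means that the two products were made about equally.

This subtraction becomes misleading when a nuclease is induced inside living ndt80Δ cells. Those cells go on making double-strand breaks, and the enzyme probably intercepts young intermediates that become NCOs in the control. Too much NCO signal is then subtracted, so breakage has to be stopped before induction.

Your reaction, however, used deproteinized DNA. Neither tube can initiate recombination or carry out cellular repair, and the bands in the buffer lane represent a background that both halves share. You need no new strain or drug treatment.

Make the ordinary checks that junctions survive in buffer and decline with enzyme, and repeat with an independent preparation. Report the result as the action of GEN1 on extracted joint molecules at this hotspot.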